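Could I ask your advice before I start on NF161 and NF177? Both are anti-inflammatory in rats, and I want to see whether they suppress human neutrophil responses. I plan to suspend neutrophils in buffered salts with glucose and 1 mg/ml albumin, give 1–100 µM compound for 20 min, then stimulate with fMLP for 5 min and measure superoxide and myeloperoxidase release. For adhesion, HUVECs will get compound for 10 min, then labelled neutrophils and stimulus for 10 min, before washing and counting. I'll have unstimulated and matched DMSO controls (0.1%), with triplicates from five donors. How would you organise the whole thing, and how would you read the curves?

These are fast responses that depend on intact cells, so I first wonder whether killing could pass for inhibition. With only 20 to 25 min of exposure, that would take rapid damage, which seems unlikely for compounds usable in rats, particularly with albumin present in the suspension assays. Lysis would also tend to raise supernatant myeloperoxidase as superoxide fell, and stripped endothelium would be visible when counting. I would go ahead, with a routine trypan blue count at 100 µM.

Run both compounds side by side on each donor's fresh cells at 1, 3, 10, 30 and 100 µM. Prime the release assays with cytochalasin B so that fMLP gives a useful myeloperoxidase signal, and measure superoxide as dismutase-inhibitable cytochrome c reduction.

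Average the triplicates, subtract unstimulated values and normalise to each donor's stimulated DMSO control, so n is five. Fit IC50 values only where curves cross 50%. Graded falls in both superoxide and myeloperoxidase suggest a shared activation step, while reduced adhesion could reflect action on either cell type, since both meet the compound.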